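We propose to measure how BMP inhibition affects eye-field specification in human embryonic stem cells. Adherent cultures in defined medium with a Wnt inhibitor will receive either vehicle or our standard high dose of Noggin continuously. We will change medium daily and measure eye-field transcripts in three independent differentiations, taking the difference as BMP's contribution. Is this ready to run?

Review. My concern is the reliance on one inhibitor concentration against vehicle. Such a comparison bundles everything the inhibitor does under the name of its advertised target. Mouse sleep researchers meet this with ivermectin, which is meant to silence engineered neurons but at high doses reduces sleep by itself.

Here the unintended action could be on Activin/Nodal–Smad2 signalling. In Xenopus animal caps, truncated type II BMP receptor can suppress Smad2 at doses that only partly block BMP, probably because the pathways share components, and Noggin can suppress both too. Dual blockade promotes retina in those caps. In adherent human cells, for unknown reasons, sustaining it can repress eye-field genes. If your Noggin reaches Smad2, you could therefore underestimate the benefit of inhibiting BMP.

That is a suspicion, since the human evidence is thin and laboratories disagree. Please check by titrating Noggin downward and blotting for phospho-Smad1/5/8, phospho-Smad2 and both total Smads. Take the strongest BMP inhibition that keeps phospho-Smad2 within control variation. Should no dose qualify, change reagents or call the treatment dual inhibition. Then run vehicle, Noggin, the Activin/Nodal inhibitor SB431542 and both together, scoring retina formation as well as eye-field transcripts before adopting a regimen.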